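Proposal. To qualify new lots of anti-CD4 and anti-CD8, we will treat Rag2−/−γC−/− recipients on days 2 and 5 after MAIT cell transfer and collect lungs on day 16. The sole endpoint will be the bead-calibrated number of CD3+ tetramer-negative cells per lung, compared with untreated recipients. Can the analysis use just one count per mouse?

Review. You are depleting within a graft that later expands, where carrying the target need not mean lasting loss. Indeed, this schedule clears conventional T cells while, for unknown reasons, leaving MAIT frequency and the CD4+, CD8+ and double-negative split largely unchanged. Anyone judging the lots by all remaining CD4+ or CD8+ cells could reject good antibody.

For that error to arise, though, MAIT cells must enter the measurement. Your gate excludes them, and an absolute count has no denominator for them to alter. However many persist, the verdict on the lots is the same. Go ahead with one count per mouse and the ordinary two-group comparison.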